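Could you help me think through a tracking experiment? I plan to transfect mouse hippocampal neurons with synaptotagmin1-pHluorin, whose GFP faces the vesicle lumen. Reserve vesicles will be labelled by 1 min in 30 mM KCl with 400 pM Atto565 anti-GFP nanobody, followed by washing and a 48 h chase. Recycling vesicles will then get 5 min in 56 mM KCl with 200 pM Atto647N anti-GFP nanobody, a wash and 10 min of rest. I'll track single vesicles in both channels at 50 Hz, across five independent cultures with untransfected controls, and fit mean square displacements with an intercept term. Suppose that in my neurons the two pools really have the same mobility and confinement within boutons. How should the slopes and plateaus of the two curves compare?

Pools with the same mobility and confinement should give the same initial slope and level off at the same height, once each curve's intercept is subtracted.

The different dyes might seem able to spoil that, since Atto647N is more hydrophobic than Atto565. To change movement, though, a dye would have to alter the vesicle's drag or its contacts with synapsin, actin and neighbouring vesicles. Each dye is roughly 1 kDa and is sealed inside a vesicle about 40 nm across, so it adds nothing to the outer size and cannot reach those partners. Differences in brightness will affect localisation precision, but that adds a constant to the mean square displacement, about 4σ² in two dimensions for a per-axis error σ. Your intercept term absorbs this. Faster bleaching in one channel would mainly make its longest lags noisier.

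The expectation therefore holds. The raw curves may sit a small, constant distance apart, but their slopes and intercept-corrected plateaus should agree within the scatter among your five cultures.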